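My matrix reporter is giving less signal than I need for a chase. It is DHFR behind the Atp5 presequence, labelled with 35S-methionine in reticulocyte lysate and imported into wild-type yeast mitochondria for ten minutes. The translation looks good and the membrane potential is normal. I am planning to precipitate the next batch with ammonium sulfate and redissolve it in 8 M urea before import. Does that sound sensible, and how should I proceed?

Yes, go ahead. That treatment can hurt fusions with strong presequences, such as Oxa1 or Su9, probably because they lose helpful lysate factors. Yours carries the weak Atp5 presequence, and this fusion benefits from denaturation. Dissolve the pellet in 8 M urea, dilute it directly into prewarmed mitochondria with ATP and NADH, and mix immediately. After ten minutes, chill and digest with proteinase K, including a control without membrane potential. Run an equal untreated portion alongside once to confirm that the gain in protected mature signal outweighs precipitation losses.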